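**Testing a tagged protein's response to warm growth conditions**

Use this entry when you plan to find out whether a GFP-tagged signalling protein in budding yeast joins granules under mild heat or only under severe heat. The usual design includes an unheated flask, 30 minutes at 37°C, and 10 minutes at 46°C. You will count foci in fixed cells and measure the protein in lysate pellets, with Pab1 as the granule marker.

Never call recruitment specific to severe heat from unfixed pellets alone. At 37°C, Tpk3-GFP has foci in fixed cells without native pellet enrichment, while Pab1 is enriched. Crosslinking makes Tpk3 enriched too. Other proteins may differ, so test yours both ways.

1. **Split every culture after treatment.** Process one half native. This shows whether fixation is needed and provides material for activity assays, since crosslinking can inactivate enzymes.
2. **Crosslink the other half before lysis.** Add formaldehyde to 1% (v/v), and hold the culture in ice water for 1 hour. Treat the unheated flask identically, because it supplies the baseline for fixed samples.
3. **Quench with 0.1 M glycine, then harvest, wash and lyse.** Glycine consumes the remaining formaldehyde.
4. **Spin at 2,000 × g, then spin the supernatant at 10,000 × g.** Run each spin for 10 minutes at 4°C. The first removes debris, and the second collects the granule fraction.
5. **Blot pellet and supernatant.** Compare their ratio between heated and unheated cells within each preparation. Confirm that Pyk1 stays soluble, to check that cytosolic protein is not pelleting generally. Pab1 cannot vouch for your protein.
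6. **Choose what to report.** If heat enriches the protein natively, keep native fractionation. Otherwise report both results. A difference could reflect a fragile association or clustering caused by fixation, and the blots cannot tell you which. Two negatives do not exclude foci.
7. **Image live cells at their treatment temperatures, then fix and reimage.** Include unheated cells and use identical settings. Fixed images cannot independently confirm crosslinked pellets, because both involve fixation.
8. **Make the call.** If foci appear only after fixation, suspect an artefact and withhold the claim. If mild heat induces them in living cells, report recruitment under mild heat.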